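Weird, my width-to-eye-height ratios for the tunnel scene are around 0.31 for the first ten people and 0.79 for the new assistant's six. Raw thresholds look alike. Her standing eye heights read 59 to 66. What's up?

She has almost certainly recorded eye heights in inches, while yours are in centimetres. Your two ratios differ by a factor of 2.55, almost exactly the 2.54 conversion, and 59 to 66 inches is 150 to 168 cm, which is ordinary for standing adults. The thresholds look alike because only the denominator changed, and her six sessions should be perfectly usable.

1. Ask her which scale she read, and look at the tape, since many have inches along one edge. Remeasuring one participant will settle it if she isn't sure.
2. Keep her original entries, multiply them by 2.54 in a new column and recompute. Her mean ratio should come out at about 0.31. Rounding to whole inches adds less than 1% error, so that needs no retesting.
3. Check whether those numbers were also typed into the tunnel program to set the camera height or scale the widths. Similar thresholds suggest they weren't, but if the logs show a camera about 0.6 m above the floor, those six saw a different scene and need rerunning.

For future sessions, put the unit in the column name, use a metric-only tape and have the sheet flag standing eye heights outside 130 to 195 cm.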